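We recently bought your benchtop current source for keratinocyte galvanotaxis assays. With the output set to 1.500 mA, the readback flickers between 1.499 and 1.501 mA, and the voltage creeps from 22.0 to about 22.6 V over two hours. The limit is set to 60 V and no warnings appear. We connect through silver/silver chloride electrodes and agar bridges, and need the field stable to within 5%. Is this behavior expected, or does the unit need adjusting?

This is expected, and the unit needs no adjustment. The flicker is one count in the last digit, or about 0.07%, far inside your 5% tolerance. The 2.7% voltage rise shows the source holding current steady as the electrodes polarize and the bridges change resistance, and you have ample headroom below 60 V.

The field at the cells depends on current, medium conductivity and channel cross section, so keep the temperature and fluid depth steady and carry on with your assays.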